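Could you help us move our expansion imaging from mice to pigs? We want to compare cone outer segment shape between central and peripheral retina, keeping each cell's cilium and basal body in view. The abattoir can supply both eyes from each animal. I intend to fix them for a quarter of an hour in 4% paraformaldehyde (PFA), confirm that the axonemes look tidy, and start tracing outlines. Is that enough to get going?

A quick tracing could report preparation damage as cone shape. In dogs, brief fixation leaves tidy axonemes beside torn, swollen outer segments, probably because the membrane stacks are poorly stabilized. Much longer fixation protects them better and still allows fourfold expansion. That evidence is modest and does not cover pigs, so test both schedules first.

1. Fix one eyecup your way. **Fix its partner in 4% PFA for 3 hours, followed by 2% PFA for 24 hours.**
2. Cut matching 5 mm punches and remove the pigment epithelium.
3. Anchor in 2% acrylamide and 1.4% formaldehyde overnight at 37°C.
4. Soak in monomer without initiators for 90 minutes. Polymerize with initiators for 45 minutes on ice and an hour at 37°C.
5. Denature in SDS buffer at 95°C for 90 minutes, then expand.
6. Compare rhodopsin and cone arrestin staining with unexpanded sections, looking for breaks and swelling.
7. Compare gel expansion, cilium width, antibody brightness, and centrin and CEP290 positions.

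Adopt the longer schedule if outlines improve and the other checks remain acceptable.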